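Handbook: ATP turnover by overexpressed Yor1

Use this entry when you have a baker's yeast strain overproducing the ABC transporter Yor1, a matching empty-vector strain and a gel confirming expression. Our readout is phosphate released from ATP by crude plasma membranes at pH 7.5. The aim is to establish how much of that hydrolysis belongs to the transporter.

The usual approach counts all vanadate-sensitive activity in fresh membranes, but that includes the proton pump Pma1. Suppress the pump through handling.

1. Hold both strains in ice-cold water for an hour before lysis, because glucose starvation lowers Pma1 activity by around 80%.

2. Freeze the membranes at −20 °C and thaw them once. Freezing costs Pma1 about half its activity even in 20% glycerol, and after starvation it can leave none detectable.

3. Match storage times, because the transporter may itself lose up to half its activity.

4. Subtract the identically handled empty-vector rate, because other ATPases survive.

5. Verify suppression by comparing fresh and thawed empty-vector portions, since other strains, −80 °C storage or lower assay pH may leave more activity. Calculate Pma1 as the drop with 400 µM vanadate minus the drop with 40 µM oligomycin. The vanadate drop alone may be wholly background. Oligomycin-resistant transporter variants invalidate this check.

6. Make a separate, unstarved preparation for any work on Pma1 itself, and assay it that day, because these stocks may have no pump signal left.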